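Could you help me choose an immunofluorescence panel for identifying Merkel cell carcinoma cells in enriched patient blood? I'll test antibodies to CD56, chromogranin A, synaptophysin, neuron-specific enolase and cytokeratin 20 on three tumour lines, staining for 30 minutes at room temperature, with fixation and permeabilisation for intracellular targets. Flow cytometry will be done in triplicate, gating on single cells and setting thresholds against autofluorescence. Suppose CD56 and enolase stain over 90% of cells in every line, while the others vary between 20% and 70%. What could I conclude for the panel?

The obvious reading is that CD56 and enolase are your best markers, because they label nearly every cell in all three lines, while any of the others alone could miss 30–80%. That is a fair conclusion about sensitivity in cultured cells.

However, the experiment contains no blood cells, and those are what the panel must reject. CD56 is a standard marker of natural killer cells and also labels some T cells. Ten millilitres of blood holds roughly one to a few million natural killer cells, so even 99.9% depletion would leave around a thousand or more, against perhaps a handful of tumour cells. They are also small and round, so shape will help little. Enolase is not strictly neural either, occurring in platelets, red cells and some leukocytes. A threshold based on autofluorescence reveals none of this.

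The overlap is large enough to change your choice. Require an intact nucleus and absence of CD45, ideally adding CD16 to the exclusion channel. Keep cytokeratin 20 or a pan-cytokeratin despite incomplete coverage, since perinuclear dot staining is much more specific. Then run the panel on enriched healthy donor blood, with and without spiked tumour cells, and set thresholds there.

CD56 and enolase are therefore sensitive candidates, but they cannot identify a tumour cell in blood by themselves. Count CD45-negative, cytokeratin-positive cells most confidently, and treat those with only CD56 or enolase as provisional until you know the donor background.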